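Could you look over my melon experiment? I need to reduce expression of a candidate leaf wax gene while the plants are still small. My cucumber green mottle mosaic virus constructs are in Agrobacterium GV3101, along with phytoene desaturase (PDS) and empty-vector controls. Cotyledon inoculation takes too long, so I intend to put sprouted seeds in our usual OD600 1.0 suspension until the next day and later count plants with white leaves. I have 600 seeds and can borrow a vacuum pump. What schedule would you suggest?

Make the suspension weaker before you change anything else. An OD600 of 1.0 suits leaf infiltration, but when seeds sit in bacteria for many hours, silencing often peaks far lower. An overly dense bath can leave you with several times fewer silenced plants. Start around 0.4, and test that value, since it is not an established optimum for your melon.

1. Grow each strain with its antibiotics at 28°C for about 24 hours.
2. Collect the cells and resuspend them in 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone.
3. Prepare the PDS strain at OD600 0.2, 0.4, 0.6, 0.8 and 1.0. Multiply the final volume by the desired OD600 and divide by the stock reading to find how much stock to use. For 30 mL at 0.4 from a stock at 2.0, mix 6 mL with 24 mL of buffer.
4. Prepare the empty vector at the same densities. Long, heavy inoculation can itself produce symptoms resembling bleaching.
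5. Soak replicate batches of germinated seeds for one day, keeping the time identical, and sow them. Three batches of ten per strain and density will use half your seeds.
6. After about two weeks, record survival and bleaching of the true leaves.
7. Divide the number of usable silenced seedlings by the number of seeds treated, and take the density with the highest value.
8. Treat the remaining seeds at that density with your wax gene construct and both controls. Measure the transcript by RT-qPCR in leaves of the age you will study, because counting white plants does not tell you how strong the knockdown is.

Leave the pump where it is for now, and omit wounding, surfactant and cysteine too. Soaking alone can be enough in melon, and harsher delivery is only worth considering once density is settled.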